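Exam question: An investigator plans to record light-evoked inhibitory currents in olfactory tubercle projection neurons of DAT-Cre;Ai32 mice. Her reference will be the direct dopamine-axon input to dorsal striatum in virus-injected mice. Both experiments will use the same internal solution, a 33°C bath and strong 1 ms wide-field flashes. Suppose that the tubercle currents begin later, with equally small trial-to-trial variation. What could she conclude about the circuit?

Model answer: The test and its reference differ in how the signal is initiated as well as in where it travels. Elapsed time includes both. A consistently slow start adds to the total without adding variability, whereas an additional relay usually contributes fluctuations of its own.

Here, initiation depends on ChR2 delivery. Reporter axons probably express less opsin and so fire later. Attributing all the extra time to the circuit would overestimate its length, and could lead her to propose an interneuron that isn't there.

With strong, brief flashes, a reporter allele can delay a direct dopamine-axon current while leaving jitter indistinguishable from that with virus. Her supposed result is therefore compatible with a single synapse, although it doesn't prove one. She should record the dorsal reference in Ai32 mice too, with matched light and temperature, and obtain each cell's mean and standard deviation of onset from individual sweeps. She should expect that reference to move later and stay tight. If the tubercle latency matches it and jitter is low, direct transmission is supported.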